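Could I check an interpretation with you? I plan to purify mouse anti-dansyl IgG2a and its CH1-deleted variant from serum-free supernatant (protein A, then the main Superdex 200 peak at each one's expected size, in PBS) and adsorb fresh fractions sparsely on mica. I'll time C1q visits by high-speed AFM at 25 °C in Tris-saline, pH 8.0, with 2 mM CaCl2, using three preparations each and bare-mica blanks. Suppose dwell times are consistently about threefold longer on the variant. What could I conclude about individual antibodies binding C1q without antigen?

You could conclude that, without antigen, individual CH1-deleted antibodies hold on to C1q about three times longer than intact IgG2a does under your imaging conditions. That corresponds to a roughly threefold lower apparent dissociation rate.

My first thought is whether the variant could be forming small aggregates, since C1q has six heads and stays much longer where it can grip several Fc regions together. For that to explain your result, though, a good share of the scored visits would have to be on clusters. You're taking the monomer peak, using it fresh and spreading it sparsely, which leaves little opportunity for clustering or for bridging between neighbours. AFM also shows you the particle that each C1q lands on, so an occasional oligomer would be recognisable. I'm comfortable reading these as visits to single antibodies.

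The blanks tell you how long C1q lingers on mica alone, both antibodies share the same surface and buffer, and agreement across three preparations makes one odd batch an unlikely cause.

Dwell time describes how long a complex lasts, so a statement about affinity would also need the arrival rate, and complement activation is a separate measurement. For the question you asked, I'd report that deleting CH1 stabilises the antigen-independent interaction between C1q and single, mica-adsorbed IgG2a molecules.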